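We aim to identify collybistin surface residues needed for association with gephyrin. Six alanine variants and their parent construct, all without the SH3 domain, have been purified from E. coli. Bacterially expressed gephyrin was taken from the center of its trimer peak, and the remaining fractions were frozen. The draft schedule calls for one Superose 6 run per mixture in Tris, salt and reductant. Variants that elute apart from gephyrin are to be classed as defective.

The gephyrin stock contains only trimers, and the buffer has no lipid. Under those conditions even the SH3-lacking parent should elute separately, so every variant would appear defective. Column-stable assembly requires higher oligomers or brain lipids and is strongest with both.

We will therefore recover the fractions near 1.2 MDa and check receptor-loop binding as evidence against denaturation. The parent will first be tested against both gephyrin pools, each with and without Folch fraction I solubilized in 1% dodecyl maltoside. Proteins and lipid will be held at about 17 µM each for 30 minutes on ice and centrifuged. The running buffer will be reducing Tris at pH 7.5 with 150 mM NaCl, plus 0.01% detergent for micelle samples.

Variants will be screened only where the parent assembles, most likely with oligomers plus lipid. The endpoints will be void peak height and each protein's share of band intensity in the void. Because lipid alone shifts collybistin, every construct gets a matching run without gephyrin. A loss will indicate impaired assembly, although weaker binding may remain.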